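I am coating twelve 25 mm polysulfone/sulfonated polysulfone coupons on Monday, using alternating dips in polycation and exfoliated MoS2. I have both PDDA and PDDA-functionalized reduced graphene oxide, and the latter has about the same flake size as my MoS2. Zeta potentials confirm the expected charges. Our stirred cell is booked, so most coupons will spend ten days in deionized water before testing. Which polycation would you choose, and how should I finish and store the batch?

The step that matters most is a short drying before the coupons enter storage. If they stay wet throughout, coatings made with either polycation can lift off as a thin brown film.

Choose the functionalized graphene oxide. Free PDDA appears to leave MoS2 aggregates that restack when dried, along with loose regions that swell in salt.

Deposit each layer for about 15 minutes at 0.5 g/L and pH 7, rinsing every time. Stop at nine bilayers, as delamination starts beyond roughly twelve. After the final rinse, put the coupons in a 60 °C oven for 10 minutes, then transfer them to water. Use a timer, because dehydrating the support collapses its pores. Permeability should fall by only around a fifth, mostly because of the support itself.

This recipe rests on visual observations of adhesion, so leave two coupons undried and compare the jars for shed film. Borrow the cell on Monday to measure steady-state polyethylene glycol rejection on a dried coupon, and repeat on day ten. If the color or rejection fades, look for detachment before suspecting oxidation.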